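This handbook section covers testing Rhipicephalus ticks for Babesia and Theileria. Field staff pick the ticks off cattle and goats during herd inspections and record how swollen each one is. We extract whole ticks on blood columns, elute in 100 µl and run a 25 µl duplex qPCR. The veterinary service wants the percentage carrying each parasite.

A quick screen with 10 µl of template could report infected ticks as clean, because extracts of host-collected ticks can block amplification. The evidence comes from Ixodes and is mixed between labs, so check it here as follows.

1. Start with 2 µl of undiluted extract, in duplicate, for every tick. Flat ticks can inhibit too, even after column purification.
2. Select 40–50 negative extracts covering cattle, goats and all feeding stages. Unfed colony ticks may amplify well and mislead you.
3. Spike both targets into the master mix at 10,000 copies each per reaction. Test 2, 5 and 10 µl alongside a spike-only control, so that any lost signal can be traced to the extract.
4. Count complete failures for each parasite, as well as checking Cq. Surviving reactions often look normal, and one target cannot vouch for the other.
5. Accept only a volume without failures, going lower if required. Recover sensitivity by adding wells.
6. Repeat larger-volume negatives at that volume before reporting, since they may conceal infections.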